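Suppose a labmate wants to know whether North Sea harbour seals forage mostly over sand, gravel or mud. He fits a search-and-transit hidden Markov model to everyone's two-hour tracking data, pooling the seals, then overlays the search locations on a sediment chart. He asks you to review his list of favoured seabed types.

His transit class includes some slow, winding movement, unevenly across seals, so the list could miss ground they search. He should add a pooled fit with focused search, broad search and transit, repeat the sediment analysis, and map the reassigned intervals. An unchanged list lets him keep two states. A changed list calls for three, with each search state reported separately, provided the reassigned stretches are slow and winding. Otherwise he should show both results. In every case, he should call the favoured sediments putative foraging habitat.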